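What remains when you remove an agent's intended function?

An RNA hairpin designed to silence nothing can still switch on the energy sensor AMPK in fly neurons, possibly by occupying the silencing machinery. Controls without a hairpin make this look like the result of losing a gene.

A prime editor stripped of its DNA-writing component can still lower a target gene's protein, by an unknown route. Controls that never bring it to the gene therefore exaggerate editing. In both, presence alone has consequences.

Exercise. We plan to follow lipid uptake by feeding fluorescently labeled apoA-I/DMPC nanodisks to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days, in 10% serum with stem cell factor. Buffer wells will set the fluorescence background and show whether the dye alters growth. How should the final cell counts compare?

Solution. The comparison changes both a passenger and its vehicle, so it cannot assign an effect to either. The dye stands where silencing or editing stood, and the disk is the machinery that comes along. Expect more cells in labeled wells, unless the dye is harmful, and a false impression that it stimulates growth.

The direction is an empirical finding with no known mechanism. Empty disks can increase total and absolute LSK counts without detectable β-catenin stabilization, even though HDL suppresses progenitors in fat-fed mice.

Judge the dye against unlabeled disks at identical lipid and apoA-I doses and feeding times. Report uptake per cell within each gate, and add an early time point, because extra divisions can dilute the label.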